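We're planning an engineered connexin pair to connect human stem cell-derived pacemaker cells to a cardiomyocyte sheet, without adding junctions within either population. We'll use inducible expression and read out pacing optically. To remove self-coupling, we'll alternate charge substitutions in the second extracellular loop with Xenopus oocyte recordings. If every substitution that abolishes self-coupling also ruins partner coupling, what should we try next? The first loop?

Best answer: Look at what is scoring your designs. You would be optimizing in one host for use in another, and repeated optimization chases whatever the assay reports, including properties confined to that assay. You might sacrifice partner coupling to remove a current that appears in frog oocytes, then wrongly decide that the two can't be separated in human cells.

It is possible for an engineered connexin to couple to itself in oocytes and show no detectable self-coupling in mammalian cells. This rests on a single variant, with no known mechanism, so for your proteins and heart cells it is a possibility to test.

Go back to the versions with strong partner coupling. Express them in mammalian cells lacking Cx43 and Cx45, because native cardiac junctions could swamp a small added current. Check that they reach the membrane, then patch about ten pairs each for the mixed condition, both self conditions and untransfected cells. If only the mixed condition conducts, move to your cardiac cultures, where either variant expressed on both sides should leave pacing unchanged. Start on the first loop only if unwanted coupling persists in mammalian cells.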